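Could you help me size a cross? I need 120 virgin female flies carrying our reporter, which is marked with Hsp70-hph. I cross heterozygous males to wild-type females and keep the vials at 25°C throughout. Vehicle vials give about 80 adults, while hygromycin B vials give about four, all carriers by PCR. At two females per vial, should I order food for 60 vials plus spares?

Yields like yours arise when uninduced Hsp70 supplies too little resistance and carriers die too. Basal expression can suffice for G418, puromycin or blasticidin yet fail for hph, depending also on insertion site. Before ordering, heat shock vials at 37°C for 30 minutes on days 1, 3, 5 and 7 after setup. Test several doses and vehicle, with and without heat, on your cross and on non-carriers. Choose the lowest dose that kills every non-carrier while sparing carriers. Then divide 120 by (heat-shocked vehicle yield × ¼ × carrier survival fraction), and add spares.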